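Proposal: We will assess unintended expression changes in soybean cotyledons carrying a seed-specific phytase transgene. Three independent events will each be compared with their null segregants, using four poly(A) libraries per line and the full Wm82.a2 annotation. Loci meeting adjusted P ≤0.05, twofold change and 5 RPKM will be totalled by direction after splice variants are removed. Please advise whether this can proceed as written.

Review: Insertion-site effects are the familiar objection, and three independent events address them. My concern is the use of list length as a measure of disturbance. Length exaggerates whenever many rows respond to one incidental variable, and row-by-row filters cannot detect that they do.

The variable here is residual rRNA, and the rows are dozens of ribosomal DNA segments that Wm82.a2 presents as genes. All would read lower in lines whose libraries have less rRNA, possibly from extraction alone, and we would attribute them to the transgene.

They can pass all four proposed filters and constitute a quarter to a third of one direction, though how often is unknown. Please add a step that identifies them by sequence, at roughly 90% identity to nuclear or organellar rRNA over 100 bases. Plot each library's rRNA fraction, f, by line and extraction batch. After normalization to mRNA, flagged models should shift together by about the between-group ratio of f/(1−f). Exclude them before the final normalization and tests, and tabulate each direction with and without them.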